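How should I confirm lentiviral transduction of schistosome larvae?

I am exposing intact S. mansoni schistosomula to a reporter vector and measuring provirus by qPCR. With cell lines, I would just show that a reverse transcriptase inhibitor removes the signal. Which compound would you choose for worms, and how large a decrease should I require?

Use heat-inactivated vector and junction sequencing as your test, and require no decrease with drugs. A matched dose of DNase-treated vector heated at 65°C for two hours should read near background, while active vector should yield junctions joining its terminal CA directly to worm DNA.

Expect inhibitor-treated larvae to read about as high as untreated ones, even with nevirapine, which needs no activation. Demanding a drop could make you dismiss real integration. The evidence is limited and the cause unknown, so check sensitivity yourself in other stages or species.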